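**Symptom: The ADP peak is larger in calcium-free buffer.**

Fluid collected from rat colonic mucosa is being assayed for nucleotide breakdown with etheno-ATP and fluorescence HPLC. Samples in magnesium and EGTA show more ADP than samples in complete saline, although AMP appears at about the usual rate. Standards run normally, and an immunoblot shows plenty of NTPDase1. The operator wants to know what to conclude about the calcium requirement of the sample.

**Possible cause.** ADP may be forming faster, disappearing more slowly, or both. In the soluble mixture from bladder lamina propria, chelating calcium while retaining magnesium can both hasten ATP loss and stop ADP breakdown. The familiar ability of NTPDase1 to use either ion predicts neither effect. Findings vary among laboratories, so treat this as a possibility to test in colon.

**Remedy.** The deciding test is to supply ADP directly.

1. Prepare fresh fluid in complete saline and take out the mucosa. Changing ions earlier could alter which enzymes are released.
2. Reduce about 3 ml to 80 µl with a 10 kDa filter. Give every sample, including controls, two washes in its assay buffer and adjust to 200 µl.
3. Cover five conditions: 1.8 mM Ca²⁺ with 1.2 mM Mg²⁺, calcium only, magnesium with 5 mM EGTA, EGTA without either ion, and a negative control containing EGTA and 5 mM EDTA.
4. For each, start one tube with 2 µM etheno-ATP and another with 2 µM etheno-ADP at 37°C. Include enzyme-free blanks.
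5. Transfer aliquots into cold pH 4 buffer at two-minute intervals until minute ten, then at wider intervals until minute sixty.
6. Plot each HPLC species over time as 100 × its amount / total etheno-purines, alongside its matched control.

**Interpretation.** If ATP falls faster and supplied ADP is cleared normally, the excess comes from production. If ATP loss is unchanged and supplied ADP persists, removal is impaired. If ATP falls faster and ADP persists, the two steps are responding in opposite directions.

Normal AMP formation from ATP does not rule out a block, because ENPP enzymes can skip ADP. Test that route with an ENPP inhibitor. Before blaming calcium itself, restore it, and also omit it without EGTA, which binds trace metals too.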